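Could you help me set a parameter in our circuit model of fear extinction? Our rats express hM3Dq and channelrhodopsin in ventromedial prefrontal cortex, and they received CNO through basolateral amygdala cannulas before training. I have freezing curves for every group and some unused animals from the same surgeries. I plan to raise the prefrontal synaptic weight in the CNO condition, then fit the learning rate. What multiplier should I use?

A multiplier above one could give your manipulation the wrong sign, and the fitted learning rate would absorb the error. Although hM3Dq excites cell bodies, it can suppress transmission when activated on terminals. For this input in slices, a provisional multiplier is about two-thirds. The evidence is thin and labs disagree, so measure your own.

Cut amygdala slices from the unused rats, excluding prefrontal cell bodies. Record light-evoked excitatory currents of about 100 pA at −70 mV in picrotoxin, giving two pulses 50 ms apart every 30 seconds. After five stable minutes, apply 10 μM CNO and average the final five minutes. Divide the first current in CNO by its baseline value to get your multiplier, and test for change in either direction. If the first current shrinks while the second-to-first ratio grows, release has probably fallen. Confirm that neither measure changes in channelrhodopsin-only rats.

Fit the model across a range around your estimate, because slice effects may not carry over to behaving animals. Describe the condition as strengthened input only if transmission rises.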